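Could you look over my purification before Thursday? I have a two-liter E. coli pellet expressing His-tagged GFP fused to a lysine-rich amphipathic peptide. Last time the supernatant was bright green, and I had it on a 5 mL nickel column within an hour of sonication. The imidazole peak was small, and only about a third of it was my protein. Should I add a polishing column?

Fix capture first, because polishing cannot recover protein that never bound. Positively charged fusions often escape nickel despite being soluble, perhaps through a hidden tag. Split Thursday's crude lysate. Bring half to 0.2% sarkosyl (N-lauroylsarcosine), rock it at room temperature for 15–18 hours, and only then spin and filter. Purify both halves, including 0.2% sarkosyl in the treated half's elution buffer. Compare flow-through and wash losses by Western blot, since success varies by protein. GFP should remain folded, but confirm its brightness per mole after dialysis.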